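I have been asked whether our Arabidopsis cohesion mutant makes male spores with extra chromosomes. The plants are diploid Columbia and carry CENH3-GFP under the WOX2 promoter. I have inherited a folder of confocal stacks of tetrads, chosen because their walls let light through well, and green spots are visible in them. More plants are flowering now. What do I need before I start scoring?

I need older spores. Tetrads typically carry a green autofluorescent dot in each spore, even without a transgene, and WOX2-driven labeling has not begun, so I would be scoring false centromeres. That dot disappears at the mid-uninucleate stage. I will count through z-stacks of late uninucleate microspores, which are enlarged and vacuolate, with one decondensed, labeled nucleus. Waiting longer brings mitotic doublets and condensed nuclei. Other labs report mixed results, so I will first check this window in reporter and nontransgenic bud series imaged with identical settings.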